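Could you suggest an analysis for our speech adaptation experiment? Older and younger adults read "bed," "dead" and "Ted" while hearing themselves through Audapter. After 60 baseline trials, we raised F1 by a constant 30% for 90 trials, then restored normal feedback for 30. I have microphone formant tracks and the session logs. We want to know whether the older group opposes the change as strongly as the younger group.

A hasty comparison in raw hertz would confuse adaptation with differences in baseline F1, so express each response relative to that speaker's baseline.

The programmed shift is a reasonable denominator here. Settings become misleading when software is asked to shrink natural variability toward a vowel's median. The intended remainder is then so small that tracking and filtering errors can dominate it, and the gain must be chosen from re-measured headphone audio. Your constant 30% shift is large beside those errors and involves no attempt to cancel small deviations. Go ahead with the usual analysis.

1. Remove mispronunciations and faulty tracks.
2. Average F1 over an early window, such as 5–30% of the vowel, to limit the contribution of online correction.
3. For each speaker and word, take the baseline mean and the mean from the last 30 shifted trials.
4. Calculate percent adaptation as −100 × (late mean − baseline mean) / (0.30 × baseline mean).
5. Average across words, compare the age groups, and report the difference with its confidence interval.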